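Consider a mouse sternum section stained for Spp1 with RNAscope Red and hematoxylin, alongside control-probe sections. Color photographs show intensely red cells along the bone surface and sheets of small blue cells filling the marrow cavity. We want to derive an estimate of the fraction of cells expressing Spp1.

Among N cells, suppose S carry conspicuous deposits and H carry dots obscured by dark, crowded nuclei. Brightfield yields S/N, whereas the labeled fraction is (S + H)/N. Counting more fields cannot recover H.

The deposit also fluoresces, making obscured dots detectable. Therefore, photograph the same fields through a TRITC/Cy3 filter before declaring cells negative. Counting cells above a threshold set from identically imaged negative controls estimates S + H.

Brightfield's missed fraction is then H/(S + H). Measure it yourself, because the evidence for masking is only qualitative.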